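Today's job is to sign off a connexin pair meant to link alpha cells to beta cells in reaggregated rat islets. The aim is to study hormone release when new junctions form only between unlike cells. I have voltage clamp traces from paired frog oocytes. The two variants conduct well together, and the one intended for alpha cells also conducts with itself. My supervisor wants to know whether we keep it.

These currents arise from channels made in a frog cell, and a variant that self-couples there may show no detectable self-coupling in mammals. That has little precedent, so I must check ours. I will measure docking by fluorescent label exchange in HEK293FT cells, confirm membrane localization, and dual-patch cells lacking Cx43 and Cx45. We keep the variant if the partners couple and both self-pairings match negative controls, precisely enough to exclude leakage affecting secretion. Persistent mammalian self-coupling means redesign. The oocyte traces remain useful for gating and rectification.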